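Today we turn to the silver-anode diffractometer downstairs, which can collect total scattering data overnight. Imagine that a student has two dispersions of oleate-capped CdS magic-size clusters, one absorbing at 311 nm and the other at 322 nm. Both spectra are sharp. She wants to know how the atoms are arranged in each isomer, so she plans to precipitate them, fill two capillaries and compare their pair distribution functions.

Her most useful decision comes before she fills anything: she should start again with phenylacetate as the ligand. Purifying oleate clusters can itself create ordinary quantum dots, however clean the original spectrum. Dots contribute long interatomic distances, so the particles seem bigger and more ordered than they are. Phenylacetate clusters appear to come through intact. We don't know why, the evidence is qualitative, and laboratories disagree, so you must verify it on your own batch.

First, make the cadmium precursor from phenylacetic acid.

Second, heat it with sulfur, stopping before dots nucleate. Borrow the oleate conditions and adjust for solubility and reactivity: cadmium to sulfur at 4:1, 30 mmol/kg sulfur in octadecene, and 180 °C for 20 minutes under nitrogen.

Third, incubate until the absorption levels off. With oleate, roughly 20 hours at 4 °C yields the 311 nm form, whereas 60 °C yields the 322.

Fourth, rehearse the washing on a small portion. Three volumes of isopropanol to one of toluene brings down oleate clusters, but alcohols can favor 311, so try an aprotic antisolvent too. Take spectra beforehand, after every wash and once dry. You want an unmoved peak about 10 nm wide, with nothing new to its red side. Stop washing once the free ligand is gone.

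Fifth, vacuum-dry quickly and measure promptly, controlling temperature throughout. Dry powder can still go from 322 to 311 at 15 °C, and return at 50 °C. A refrigerator won't preserve both, and an overnight scan may outlast her isomer. She should time the conversion, then choose the scan's temperature and length.

Finally, record the absorption again after scattering. Sharp correlations should fade by 10–20 Å, and any beyond that suggest dots. Expect peaks near 2.46 and 4.15 Å in both samples. Her answer lies at 5–17 Å, especially near 8 Å, where 311 has a single feature and 322 a split one.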